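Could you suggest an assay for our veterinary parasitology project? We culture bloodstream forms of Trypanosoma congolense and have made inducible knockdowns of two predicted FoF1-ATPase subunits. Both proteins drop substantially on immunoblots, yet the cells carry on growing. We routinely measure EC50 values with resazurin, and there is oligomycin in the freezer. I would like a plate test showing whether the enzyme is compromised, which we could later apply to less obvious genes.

Order carboxyatractyloside as well. It blocks the ADP/ATP carrier, and in bloodstream T. brucei, where that carrier feeds the ATPase, subunit depletion can increase sensitivity at least tenfold. Expect only about twofold from oligomycin, which could hide weaker defects. The evidence is narrow even there, and transfer requires that your species also hydrolyzes imported ATP to maintain its potential. Therefore, titrate both drugs on your knockdowns and parent, with and without inducer, taking carboxyatractyloside to millimolar levels. Calculate EC50(uninduced)/EC50(induced), and keep whichever drug gives the larger shift relative to replicate scatter, regardless of potency.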